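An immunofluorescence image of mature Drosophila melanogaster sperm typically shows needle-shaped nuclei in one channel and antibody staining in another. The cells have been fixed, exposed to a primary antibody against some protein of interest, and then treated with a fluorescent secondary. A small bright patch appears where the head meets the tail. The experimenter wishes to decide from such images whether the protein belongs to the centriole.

Begin with what the camera records, which is dye. Dye goes wherever its carrier binds, so it reports the protein only if the carrier has no other way to reach that spot.

In these cells another way exists. Most goat and donkey IgG secondaries settle at the centriolar region with no primary to guide them. Three consequences follow.

First, true and false patches overlap, so a second centriole marker cannot tell them apart.

Second, the binding occurs across dyes and target species, so the thing to change is the type of carrier. Use a chicken IgY or alpaca VHH secondary, and avoid whole mammalian IgG throughout where possible. If the primary must be IgG, run matched nonimmune IgG alongside it and check that sperm lacking the protein lose the patch.

Third, younger germ cells can lack this binding, so only mature sperm make a valid blank. Give them the secondary alone, keep incubation and acquisition the same, and require darkness at the nuclear base. This also tests your replacement, which matters because the evidence for IgY and VHH is qualitative and covers few products.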